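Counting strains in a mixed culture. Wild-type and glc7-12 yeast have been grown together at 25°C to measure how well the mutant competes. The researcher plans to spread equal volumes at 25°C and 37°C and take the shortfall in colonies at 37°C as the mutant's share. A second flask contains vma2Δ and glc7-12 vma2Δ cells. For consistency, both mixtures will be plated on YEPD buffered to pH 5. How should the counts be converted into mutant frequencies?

A conditional mutant's chance of forming a colony depends on the medium as well as the temperature. On pH 5 YEPD, glc7-12 and rsp5-1 single mutants grow at 37°C, whereas either allele combined with a V-ATPase (vma) deletion grows very poorly.

Let f be the fraction of cells carrying glc7-12. Let m be that strain's colony count at 37°C divided by its count at 25°C, and let c be the same ratio for its competitor. If both plate equally well at 25°C, the mixture's ratio is

R = fm + (1 − f)c.

Rearranging gives

f = (c − R)/(c − m).

The planned estimate, 1 − R, assumes that c = 1 and m = 0. Suppression raises m, so the mutant is undercounted. As m approaches c, the counts cease to carry any information about f. The allele could thus seem to vanish from the first flask while persisting in the second, purely because of the plates.

The procedure follows from this.

1. Plate pure wild type and glc7-12 on buffered and unbuffered YEPD at both temperatures. Mutant growth at 37°C confined to buffered plates indicates suppression. If it occurs on both, check the strain and incubator.
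2. Count the first mixture on unbuffered YEPD, where m should be near zero.
3. Keep pH 5 plates for the second mixture. Confirm both vma2Δ strains by poor growth at pH 7.5, then measure their own m and c. Fix the incubation time and minimum colony size, since very poor growth can still produce tiny colonies.
4. Calculate f for each flask using ratios measured on the matching medium, and repeat with independent spores isolated at 25°C.

Always measure m yourself. Evidence for suppression is qualitative and covers two alleles, so it supplies no numerical correction. Colony formation also does not show that every function of the phosphatase has recovered.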